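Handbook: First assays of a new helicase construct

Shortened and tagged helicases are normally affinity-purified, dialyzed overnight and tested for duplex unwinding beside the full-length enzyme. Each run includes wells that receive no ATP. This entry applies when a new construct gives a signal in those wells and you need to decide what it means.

1. Read each protein's A260/A280 against dialysis buffer. Expect about 0.6. Values approaching 1 suggest nucleotide or nucleic acid, which constructs may retain differently despite identical handling.
2. Continue dialysis until readings plateau near 0.6, because one night may leave enough nucleotide to drive unwinding.
3. Retest equal concentrations of original and redialyzed protein, with and without ATP. A newly acquired ATP requirement supports carryover. Always check, since nobody knows how common this is.
4. Pursue nucleases or passive melting if activity outlasts depletion, because leftover fuel then becomes unlikely.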